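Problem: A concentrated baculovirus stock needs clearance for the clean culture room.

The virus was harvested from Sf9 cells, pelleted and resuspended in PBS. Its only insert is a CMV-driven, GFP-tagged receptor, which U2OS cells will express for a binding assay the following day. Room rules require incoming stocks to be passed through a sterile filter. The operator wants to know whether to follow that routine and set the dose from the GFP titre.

Solution: Filter the stock and titre it as usual. Filtration after concentration is a concern when baculovirus must deliver ready-made soluble protein held beneath its envelope, because that delivery can collapse while titre barely moves. Here the U2OS cells make the receptor themselves from delivered DNA, and stocks used this way tolerate filtration. GFP titre therefore measures the activity you need.

Read a dilution series of the filtered stock at 24 hours. Transducing units per mL equal 0.1 times the number of cells, divided by the millilitres giving 10% GFP-positive cells.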